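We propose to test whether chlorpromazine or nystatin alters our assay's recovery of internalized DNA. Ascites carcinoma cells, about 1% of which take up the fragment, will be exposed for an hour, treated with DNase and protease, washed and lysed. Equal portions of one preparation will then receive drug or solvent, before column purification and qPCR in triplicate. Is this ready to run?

Variation in starting material would be most reviewers' objection, but equal portions of one preparation answer it. I paused instead over a single reading drawn from unlike cells, since contrary changes can hide within a sum, as when a worm turns less and undulates more while its total bending barely shifts.

With rare uptake, some inhibitors raise the bulk signal 5- to 30-fold, probably because DNA leaking into the majority overwhelms inhibition in the minority. That requires membranes to injure and external DNA to admit. Here the drugs arrive after washing and lysis, when neither remains relevant. Every portion already holds the same DNA, so a consistent difference must arise in purification or amplification.

Please proceed as written, comparing the fragment recovered from drug and solvent portions.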